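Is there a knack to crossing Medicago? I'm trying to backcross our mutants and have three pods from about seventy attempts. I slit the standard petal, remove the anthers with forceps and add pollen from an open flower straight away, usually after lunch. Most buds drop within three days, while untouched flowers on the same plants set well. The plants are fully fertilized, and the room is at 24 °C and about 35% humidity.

Your opened buds are most likely drying out at 35% humidity, given that untouched flowers set well. I'd change these things, in order:

1. Enclose each crossed bud, still attached, in a small tube with damp cotton wool for two or three days, supported and out of direct light.
2. Cross in the morning, using freshly tripped donor flowers with plentiful pollen.
3. Choose the largest buds whose anthers haven't burst. Keep the slit small, avoid touching the pistil with the forceps, and close the petals afterwards. Gentle suction helps remove anthers.
4. Remove neighbouring flowers and pods to reduce competition.

Alongside, slit and cover ten buds without emasculating them. If those drop too, suspect handling damage. If only the crosses drop, try slightly older buds and more pollen.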